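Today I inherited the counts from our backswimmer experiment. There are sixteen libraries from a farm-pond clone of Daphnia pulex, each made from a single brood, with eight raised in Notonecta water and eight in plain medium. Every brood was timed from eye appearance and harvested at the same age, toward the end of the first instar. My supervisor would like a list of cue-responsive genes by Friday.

Equal age doesn't assure me that these broods were equally near molting. That difference can dominate expression, and if the laggards are mostly treated, I would credit it to backswimmers.

I'll first overlay the premolt markers kkv and nvd1 on a principal component plot, mark any sub-stages, and compare only inside those with replicates of both treatments. Then I'll score phase as the first principal component of the markers' variance-stabilized counts and test `~ phase + treatment` against `~ phase`. If the treatments' scores don't overlap, I can't separate the two effects.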